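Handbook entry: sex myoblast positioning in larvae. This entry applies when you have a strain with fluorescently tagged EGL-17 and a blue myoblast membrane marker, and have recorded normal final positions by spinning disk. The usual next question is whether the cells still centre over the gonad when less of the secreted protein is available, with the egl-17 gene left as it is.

Use muscle-expressed EGL-15(5A) to absorb the ligand, because anti-GFP Morphotrap can miss EGL-17 even with a compatible tag.

1. Insert one copy of Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH and cross it in. Isoform 5B serves a different FGF.
2. Confirm ligand on nearby muscle in carriers only, since phenotypes are uninterpretable without capture.
3. Verify depletion in correctly positioned myoblasts against stage-matched controls, because distance from the source changes uptake.
4. Score both myoblasts after migration. Expect about half to be misplaced, as the remaining ligand often suffices.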